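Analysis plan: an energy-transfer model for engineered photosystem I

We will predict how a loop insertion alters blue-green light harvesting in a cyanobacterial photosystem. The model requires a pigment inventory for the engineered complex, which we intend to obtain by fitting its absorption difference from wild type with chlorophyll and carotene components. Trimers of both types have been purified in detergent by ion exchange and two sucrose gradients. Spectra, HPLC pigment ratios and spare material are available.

The carotene count would come from material that has had only two gradients, which can leave unequal amounts of loosely associated carotenoid. A wild-type excess would be fitted as an empty site in the engineered complex, and the model would predict a false loss of light harvesting. HPLC includes the same excess. We will therefore fit only differences that withstand repurification.

1. We will scan aliquots of both bands against matched blanks, with absorbance near 0.8 at 680 nm.
2. The remainder will be diluted twofold in 30 mM Tricine-NaOH pH 8, 75 mM NaCl and 0.05% dodecyl maltoside. Harsher detergent could remove pigments that belong in the model.
3. Both samples will run together on fresh 10–30% sucrose gradients in that buffer, at 240,000 × g for 12 hours in a swinging-bucket rotor.
4. We will collect both trimer bands and scan them as before.
5. Baseline-corrected spectra will be scaled as S(λ) = N × A(λ)/Q, with Q the 550–750 nm area and N the chlorophyll count per monomer. Counts will be equal for a pure shift. One chlorophyll gained or lost changes the scale by about 1%.
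6. Engineered-minus-wild-type curves from the two stages will be superimposed.

This overlay determines the model's input. A 350–520 nm feature that disappears beside a constant red difference will be excluded. One that only weakens requires another gradient to see whether it reaches a plateau. If the red difference changes, fitting will wait while we investigate damage or free chlorophyll.

We will alter the carotene inventory only for stable features that exceed variation between wild-type preparations and are confirmed by structural data or pigment analysis of repurified trimers. Evidence that three gradients suffice is thin, and weakly bound pigments could have a real function, so we will report both stages.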